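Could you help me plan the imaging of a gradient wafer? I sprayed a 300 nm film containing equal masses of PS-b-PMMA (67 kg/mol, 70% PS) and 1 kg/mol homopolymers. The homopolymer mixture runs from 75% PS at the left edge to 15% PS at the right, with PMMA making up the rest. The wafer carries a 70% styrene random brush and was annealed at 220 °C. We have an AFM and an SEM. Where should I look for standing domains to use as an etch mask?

A quick answer would send you left for standing cylinders, probably the wrong end. This brush stands neat cylinders upright, but half your film is very short chains, whose ends are thought to draw them to the substrate. Lying cylinders let PS and its homopolymer cover the PS-rich brush. Lying lamellae would shut out abundant PMMA homopolymer, so lamellae tend to stand.

1. Map total PS as (1 − h)f + hs, with homopolymer fraction h, copolymer PS fraction f and additive PS fraction s. Yours falls from about 0.73 to 0.43.
2. Expect horizontal cylinders on the left, giving way to mostly vertical lamellae somewhere between 0.60 and 0.46. Begin your AFM survey on the right, watching for disorder at the very edge.
3. Cleave at several positions, remove the PMMA and inspect the sections by SEM. Vertical lamellae can span 300 nm, but some compositions have mixed orientations. Hexagonal dots seen from above could be spheres.

The evidence is narrow and substrate enrichment is only inferred, so let the sections decide which region you use.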